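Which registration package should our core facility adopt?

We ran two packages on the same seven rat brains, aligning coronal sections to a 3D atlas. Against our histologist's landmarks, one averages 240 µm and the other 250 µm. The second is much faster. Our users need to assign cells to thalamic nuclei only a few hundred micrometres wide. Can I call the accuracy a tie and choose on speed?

You can't call it yet. Both scores include the same histologist's error, which can be several times a package's own and can hide a difference that matters for small nuclei. Marking again would preserve her consistent mistakes.

Compare them where the truth is known. Reslice the atlas at your typical tilt and spacing, add random rotations, shifts, contrast changes and realistic warps, and record the true section-to-atlas mapping G. Draw warps from both packages to avoid favouring either. Run each unchanged, including plane finding, to get its mapping T. Have her blindly locate about 20 atlas landmarks in the unregistered stack, choosing sections herself.

With atlas landmark a, true stack position s and her mark h, tabulate her error |G(h) − a|, each package's error |T(s) − G(s)|, and the combined error |T(h) − a|, in micrometres.

If her error approaches 240 µm, your tie probably reflects her limit. Weigh speed against the package errors instead, and inspect real thalamic overlays. Those errors are optimistic, since simulated sections lack tears and individual anatomy, so they cannot guarantee correct cell assignments.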